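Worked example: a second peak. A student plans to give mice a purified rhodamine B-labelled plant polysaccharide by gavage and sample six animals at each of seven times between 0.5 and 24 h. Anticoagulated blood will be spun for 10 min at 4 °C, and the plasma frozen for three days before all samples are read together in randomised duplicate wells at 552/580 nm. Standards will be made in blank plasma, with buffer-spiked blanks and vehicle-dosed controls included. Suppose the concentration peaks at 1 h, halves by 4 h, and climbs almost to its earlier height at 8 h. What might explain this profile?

Each time point represents six animals, so a rebound approaching twofold is unlikely to come from one odd mouse, provided the scatter is moderate. Randomised wells prevent reading order from creating a time trend, and the plasma standards and vehicle controls account for matrix effects and background.

Could the fluorescence have changed during storage? To create this shape, storage would have to halve the 4 h signal or double the 8 h signal selectively. Rhodamine B is stable over a few days in frozen plasma, and all the samples receive essentially the same treatment. Any small shared loss would lower the whole curve without adding a peak, so the rebound should be taken as real.

After absorption has tailed off, plasma concentration ordinarily falls. A second rise therefore calls for fresh input. One source is labelled material secreted in bile and reabsorbed from the intestine. Another is the unabsorbed dose, which reaches the mouse caecum and colon within a few hours. There, bacteria can break the polysaccharide into more absorbable labelled fragments or release the dye, all of which register at 552/580 nm.

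The profile most likely reflects two waves of absorption of labelled material: early uptake from the small intestine at 1 h, followed at about 8 h by lower-gut uptake, enterohepatic recirculation, or both.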